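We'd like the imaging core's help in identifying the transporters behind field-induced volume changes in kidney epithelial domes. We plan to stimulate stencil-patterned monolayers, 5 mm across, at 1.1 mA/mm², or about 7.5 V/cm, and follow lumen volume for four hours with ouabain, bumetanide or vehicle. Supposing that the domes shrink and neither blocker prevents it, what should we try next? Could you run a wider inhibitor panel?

A panel assumes that the volume change comes from transport, but your lumens are built into a tissue that the same stimulus can mobilize. Where movement opens a mechanical route for fluid to escape, blocking one pump after another won't identify it.

At your field, kidney monolayers undergo electrotaxis, and the domes they carry empty, probably through failure at the rim. You could spend months seeking an outward transporter while dismissing the ones that matter. Once the sheet is stalled, the response changes to inflation. On the limited evidence available, fields fill lumens whether the apical or the basal side is inward.

We would therefore try partial PI3K inhibition next. Send us flat monolayers so that we can find the LY294002 concentration giving almost no velocity along the field. It should be near 25 µM, whereas 50 µM drives migration the other way. Peel off the stencils, as silicone can soak up the drug, then treat for an hour and keep that dose flowing. We'll map motion around every dome and retain those within a sham-derived cutoff, chosen blind to volume, listing the others separately. After confirming inflation against drug-treated shams, repeat ouabain and bumetanide on these stationary domes. If they fill as cysts do, both blockers should reduce the swelling.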